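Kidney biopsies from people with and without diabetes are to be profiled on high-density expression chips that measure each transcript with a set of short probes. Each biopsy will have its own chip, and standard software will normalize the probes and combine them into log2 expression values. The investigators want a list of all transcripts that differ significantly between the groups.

A list made straight from these values could omit real differences and include false ones, because chips can retain different intensity-dependent skews after summarization.

Model an unchanged transcript as x = r + f(A) + noise. Here r is its mean across chips with a quarter trimmed from each end, A = (x + r)/2, and f is that chip's skew. It follows that plotting M = x − r against A exposes f. Plotting group means in the same way shows how much enters the comparison.

Regulated transcripts do not obey this model, so estimate f from one common set of about 5,000 noncontrol probe sets whose ranks barely vary among chips. Fit each chip's M on A by lowess with span 0.25, interpolate to all probe sets, and take x − f(A).

This can add hits or remove most of those chosen on significance alone. The lost ones are likely to be artifacts, though real abundance-linked change would vanish too, so check important ones by qPCR against external standards. Test the corrected values when the plots show curvature, and otherwise keep the originals.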